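Whatever you add to make a process measurable may also change its speed. Microbiologists measure metal export by loading bacteria with an isotope, then adding excess unlabelled metal and following the label out. Too much overloads the cells, and label can leave more slowly, possibly through inhibition or dilution of the tracer. The rate then partly reflects the assay.

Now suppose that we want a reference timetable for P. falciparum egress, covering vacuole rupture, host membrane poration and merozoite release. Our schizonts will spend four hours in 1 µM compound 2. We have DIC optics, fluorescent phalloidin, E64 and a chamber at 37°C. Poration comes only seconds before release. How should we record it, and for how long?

You may want to hold the cells just short of release, but a timetable made that way describes drugged cells, and steps that survive a drug can still change pace. E64 would be our unlabelled metal, and phalloidin entry our departing isotope. For reasons nobody has established, E64 can push vacuole rupture and poration to about twice their usual time. Our reference would run late, and could obscure differences in mutants tested the same way.

The microbiologist lowers the dose, but we can omit the additive altogether. Wash into warm medium with phalloidin alone, start the clock, and be filming rapidly by 4.5 minutes. Record a pilot to 30 minutes, expecting most ruptures between 7 and 21, and choose your window from what you see. Since the delay isn't found consistently across labs, check it by timing vacuole rupture in a separate E64 arm, and keep those times out of the timetable.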